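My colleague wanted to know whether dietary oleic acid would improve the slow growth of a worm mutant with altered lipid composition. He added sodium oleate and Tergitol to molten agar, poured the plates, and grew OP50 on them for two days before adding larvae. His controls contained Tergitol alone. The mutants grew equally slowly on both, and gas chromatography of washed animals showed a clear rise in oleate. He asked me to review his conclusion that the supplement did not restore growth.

A failed fatty acid rescue deserves suspicion when the free acid, or probably its salt, has been stirred into the bacteria just before seeding. That procedure can give a false negative, presumably through poor uptake. The remedy there is to use the methyl ester, starting at 50 µM calculated over the agar volume.

His plates were made differently. He cast the salt into agar with detergent and let the lawn grow on it, so the bacteria could incorporate the fatty acid into their own lipids before being eaten. This is an established feeding method, and the sodium salt is the usual reagent for it. The extra oleate in the washed worms also shows that the supplement arrived. I see no reason to repeat the work with methyl oleate.

He should proceed with the ordinary analysis, comparing growth against the detergent controls across independent batches and presenting the lipid measurements beside it. His conclusion stands as written: at the dose supplied, oleate did not restore growth in this mutant.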